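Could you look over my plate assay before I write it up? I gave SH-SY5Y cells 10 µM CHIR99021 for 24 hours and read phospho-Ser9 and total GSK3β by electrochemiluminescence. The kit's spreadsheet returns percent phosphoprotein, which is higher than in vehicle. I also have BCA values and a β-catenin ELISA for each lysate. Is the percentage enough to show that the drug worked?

Use β-catenin to judge the treatment, and split that percentage into its two signals. This exposure can lower total GSK3β, which pushes the percentage up even when the amount of phosphoprotein stays put. Express each analyte per microgram of lysate protein, then divide treated by matched vehicle. Call the treatment successful if β-catenin exceeds a cutoff set beyond vehicle variation in independent pilots. Allow total GSK3β to fall, and show the percentage only alongside both signals, without letting it decide the outcome.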